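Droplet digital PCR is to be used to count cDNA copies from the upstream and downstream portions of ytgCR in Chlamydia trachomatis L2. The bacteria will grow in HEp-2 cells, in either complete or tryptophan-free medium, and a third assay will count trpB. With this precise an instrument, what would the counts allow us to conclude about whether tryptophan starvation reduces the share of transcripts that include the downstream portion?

The trpB count and the ytgCR end ratio report separate responses, and a treatment can trigger the first without the second. Tryptophan-free medium does exactly that, although ytgCR does lose downstream signal under indolmycin or interferon-gamma.

To see what follows, let N be the number of transcripts containing the upstream target, and let f be the abundance of the downstream target relative to it. If a and b are the efficiencies with which the two targets become countable cDNA, the counts are U = aN and D = bfN. Their ratio is R = D/U = (b/a)f. Provided the efficiencies stay constant between samples,

P = R(treated)/R(replete) = f(treated)/f(replete).

A P below 1 indicates polarity. A P near 1 says only that this treatment left f alone. That could describe an unresponsive gene or an insufficient treatment, and neither more droplets nor a high trpB count separates the two. The design therefore needs a condition known to lower f.

1. Split infected HEp-2 cultures among replete medium, tryptophan-free medium, and tryptophan-free medium supplemented with 120 µM indolmycin. The last condition polarizes ytgCR in this host.
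2. Use identical treatment and harvest times throughout, since timing could conceivably affect f as well.
3. Position U and D so that the run of three tryptophan codons lies between them, and count both targets and trpB from each RNA preparation.
4. Calculate P across biological replicates. Do the same for ctl0174 as a negative control and ytgD:ytgA as a positive control for polarity.

If P stays near 1 in both treated groups, find the fault before interpreting a negative. If it drops in both, plain withdrawal is sufficient here. If withdrawal raises trpB but P drops only with indolmycin, conclude that ytgCR can be polarized and retain the drug for these measurements.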